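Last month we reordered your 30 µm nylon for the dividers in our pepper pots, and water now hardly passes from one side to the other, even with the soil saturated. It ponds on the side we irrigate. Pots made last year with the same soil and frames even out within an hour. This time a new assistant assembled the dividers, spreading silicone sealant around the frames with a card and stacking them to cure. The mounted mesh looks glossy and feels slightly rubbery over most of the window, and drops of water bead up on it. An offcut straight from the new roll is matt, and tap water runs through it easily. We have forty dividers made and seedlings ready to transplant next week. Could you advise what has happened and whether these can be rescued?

Silicone has almost certainly spread onto the mesh, from the card or from stacking the frames while wet. Even a thin film blocks the pores and repels water. Your offcut suggests the roll itself is fine, which you can confirm by pouring water through it and a mounted window side by side.

I would replace the mesh and keep the frames. Cured silicone will not wash out, and removers can damage nylon or leave residues that affect water flow and roots. Even partly coated dividers would add variation between pots.

Cut out the mesh, scrape off the old sealant and wipe the frames with isopropanol. Run a thin bead of aquarium silicone, free of fungicide, around each frame, then lay the mesh on with clean gloves. Press only the edges, with the window masked by paper. Cure the frames separately for at least 48 hours, then rinse. If time runs short, hot melt glue sets in minutes, though you should check that it grips your frames.

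Make two first and check that a test pot evens out within an hour, as last year's did. Then build the rest, checking each for water flow and for edge gaps that roots could enter. You should still make next week, and keeping the seedlings slightly cooler will buy a few days.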